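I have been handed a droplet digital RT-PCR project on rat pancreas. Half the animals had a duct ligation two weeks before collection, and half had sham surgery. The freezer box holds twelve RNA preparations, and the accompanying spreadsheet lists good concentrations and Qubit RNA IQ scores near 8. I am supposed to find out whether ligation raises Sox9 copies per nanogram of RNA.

A droplet turns positive only if it receives a template that spans the amplicon, so digital counting will not protect me from broken RNA. Sham pancreas is packed with RNase-rich acinar cells, while ligated tissue loses many of them. If the sham RNA suffered more during extraction, ligation could seem to raise almost any transcript.

The spreadsheet cannot settle this, because IQ can stay respectable in RNA too damaged to amplify well. That warning rests on limited evidence from neonatal pig islets, which should be assumed degraded on culture days 0 and 1, at an RNA integrity number (RIN) of about 2 to 3. I need to see how my own material behaves.

First, I will record how much acinar tissue each specimen retained and regard every tube as suspect.

Second, I will run Bioanalyzer traces before reverse transcription. If the instrument is unavailable, I will look for crisp 28S and 18S bands without a smear on a denaturing gel.

Third, I will require comparable integrity in both surgical groups. I will accept RIN of 7 or higher, be wary between 5 and 7, and fail anything lower.

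Fourth, I will collect IQ, RIN and reference-gene qPCR Ct from the same aliquots, including some thoroughly degraded ones. Good samples alone cannot tell me whether IQ recognizes bad ones.

Fifth, I will test my cutoff by plotting raw Ct against RIN at fixed input. A lag of d cycles means (1 + E)^d times less usable template, with E as fractional primer efficiency. Dividing by reference copies may not repair that loss, since transcripts break down at different rates.

Finally, I will replace or drop failures and report them alongside RIN for each group. If the shams all fail and cannot be replaced, I will use short amplicons and call the comparison exploratory. With only IQ in hand, I must describe integrity as unconfirmed.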